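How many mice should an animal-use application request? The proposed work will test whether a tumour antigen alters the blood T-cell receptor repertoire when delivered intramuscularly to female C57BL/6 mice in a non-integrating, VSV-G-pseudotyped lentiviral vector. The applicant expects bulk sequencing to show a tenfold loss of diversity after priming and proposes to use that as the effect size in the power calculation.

A sample size is useful only if it is calculated for the right contrast, so derive the contrast first.

Sequencing yields clonotype frequencies p, from which diversity is D = exp(−Σ p ln p). Each mouse contributes y = log10(D_after/D_before). Write the vaccinated mean as B + A, where B is the change that occurs without antigen and A is the extra change from encoding it.

Vaccinated mice alone reveal only the sum, which is about −1. Empty vector also lowers diversity about tenfold, so B is itself about −1 and A is small by comparison. The proposed calculation would therefore power the experiment to detect B, and no number of vaccinated mice would isolate A.

Estimating B requires an empty-vector group. The subtraction assumes that both groups share the same background, which is why production, dose, route and schedule must match. Sample both before dosing and about twelve days after each injection, with equal RNA input and downsampling to equal depth. Compare y, but do not treat similar values as failure.

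Now choose an endpoint that separates the groups. Let S be the sum of all p above 0.01. After priming, S is roughly fourfold higher with vaccine, so a control mean of S₀ implies a difference δ ≈ 3S₀. Assuming approximately normal values, 80% power at a two-sided 5% level requires

n ≈ (1.96 + 0.84)² × (s₁² + s₀²)/δ²

mice per group, where s₁ and s₀ are the between-mouse standard deviations with vaccine and empty vector. Take these and S₀ from your own records or a pilot, and refine a small n with a t-based calculation.

As a second endpoint, compare β-chain V and J segments individually for biases recurring only with vaccine. Do not base the numbers on overall clustering or α chains.

Request 2n mice, half for empty vector, with n calculated from the difference in S.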